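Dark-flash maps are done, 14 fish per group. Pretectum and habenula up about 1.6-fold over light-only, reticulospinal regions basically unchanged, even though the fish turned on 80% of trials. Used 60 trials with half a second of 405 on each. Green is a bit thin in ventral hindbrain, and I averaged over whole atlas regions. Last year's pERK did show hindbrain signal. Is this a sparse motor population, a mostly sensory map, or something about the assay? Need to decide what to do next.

If your violet starts at dark-flash onset, suspect timing first. CaMPARI2 can convert best about 500 to 750 ms after a brief burst, so your pulse may end too soon. Few reticulospinal cells drive turns, so regional averaging dilutes them too. pERK integrates over minutes, so the maps needn't agree.

1. Reanalyze first. Compare per-cell red/green in RoV3, MiV1 and MiV2, or each region's top 5%, with fish as replicates. Exclude barely green cells, whose ratios are noisy.

2. The lag may not hold everywhere, so compare your timing with pulses starting 500, 750 and 1,000 ms after the typical turn onset, with matched controls.

3. If that's flat, backfill a few fish with far-red dextran to check that those neurons express the sensor, and give strong taps with violet 750 ms later. No conversion points to expression or light delivery.

4. If taps work, repeat with about 120 well-spaced dark flashes at your best delay.

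Fall back on GCaMP with tail tracking before calling the map mostly sensory.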